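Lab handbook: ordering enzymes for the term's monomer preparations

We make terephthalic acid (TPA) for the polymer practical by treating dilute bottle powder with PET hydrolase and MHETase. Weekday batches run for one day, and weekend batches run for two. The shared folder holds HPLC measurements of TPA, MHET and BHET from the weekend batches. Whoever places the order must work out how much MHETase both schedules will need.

1. Test MHETase-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1 at fixed hydrolase. Zero matters because even small additions can slow digestion.
2. Sample both schedules. Relief from MHET inhibition comes late, so conversion can decline with dose at 24 hours yet favor a middle dose near 48.
3. Compare conversions, multiplying total moles of the three products by 192.2 g/mol and dividing by starting PET mass. Purer TPA can hide slower breakdown.
4. Repeat the series, since laboratories' findings differ, then order for each schedule separately. Weekday batches may need MHETase only for purity.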